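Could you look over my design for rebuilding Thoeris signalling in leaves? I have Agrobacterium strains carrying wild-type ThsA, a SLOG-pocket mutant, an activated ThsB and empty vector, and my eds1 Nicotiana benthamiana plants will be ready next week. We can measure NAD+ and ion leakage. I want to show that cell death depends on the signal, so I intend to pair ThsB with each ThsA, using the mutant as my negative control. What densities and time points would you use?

Test the pocket mutant alone against wild-type ThsA alone before giving it the role of a control. The sensor domain seems to double as a brake, so the mutant may kill leaves with no signal producer present.

Put empty vector, catalytically dead ThsA and a constitutive NADase such as active SARM1 alongside them. Repeat the set with activated ThsB and with its catalytic-glutamate mutant. Begin at OD600 0.4 per construct, making the total 0.8 with empty vector. If ThsB depletes NAD+ or kills by itself, dilute it until it does neither, below 0.01 if necessary.

Sample NAD+ and protein at about 40 hours, track leakage from day three, and score death on days five to six. Green tissue can still have lost NAD+.

At similar protein levels, extra depletion by the mutant alone means autoactivity. It is simply signal-blind only if resting activity is not raised and ThsB adds nothing. Reduce expression if NAD+ is too low to fall further. Rest your signal-dependence claim on wild-type ThsA with active versus dead ThsB.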